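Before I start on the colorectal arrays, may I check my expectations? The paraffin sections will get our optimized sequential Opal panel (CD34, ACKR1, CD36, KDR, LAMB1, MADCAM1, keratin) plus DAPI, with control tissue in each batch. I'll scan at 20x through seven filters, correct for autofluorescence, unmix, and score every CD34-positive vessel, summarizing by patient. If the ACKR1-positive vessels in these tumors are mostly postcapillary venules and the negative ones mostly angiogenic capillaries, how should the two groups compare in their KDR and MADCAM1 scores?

In each Opal round, HRP deposits a tyramide dye covalently around the target, and heating then strips the antibodies while leaving the dye. After unmixing, you have a separate signal for each marker within each CD34 outline.

Could seven rounds interfere enough to distort your comparison? Incomplete stripping or spectral spillover would have to copy one marker into another's channel, or deposited tyramide would have to mask a later epitope substantially. Those are the things panel optimization settles, and you have unmixing and control tissue in every batch. I'd expect any residue to nudge intensities without reversing a difference between vessel types.

So the expectation comes down to the biology. KDR is VEGFR2, which is abundant in VEGF-responsive capillary and sprouting endothelium and generally lower in venules. MADCAM1 is an adhesion molecule that recruits gut-homing lymphocytes at venules, the same vascular segment where ACKR1 presents chemokines.

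**The ACKR1-positive vessels should therefore score lower for KDR and higher for MADCAM1, and the ACKR1-negative vessels should score higher for KDR with little MADCAM1.** Expect overlap, since venules can retain some KDR and only a subset may express MADCAM1. That difference may show most clearly as the fraction of vessels that are positive. Compare the two groups within each patient, and the paired differences should mostly run in those directions.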